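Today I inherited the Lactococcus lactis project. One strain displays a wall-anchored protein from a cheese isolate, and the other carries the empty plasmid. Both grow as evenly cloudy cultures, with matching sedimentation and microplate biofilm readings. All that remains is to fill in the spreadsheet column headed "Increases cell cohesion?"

I can't enter "no" yet. Some proteins hold cells together only after packing, which neither assay forces. I'll spin 5 mL of each strain at OD600 0.5 for five minutes at 3,200 × g. Then, without decanting or vortexing, I'll put the tubes on a roller at 33 rpm and follow the upper liquid's OD for two hours. Consistently slower clouding across three independent runs would suggest stronger cohesion. Those settings rest on little evidence, so I'll tune them until the control pellet wears away gradually.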